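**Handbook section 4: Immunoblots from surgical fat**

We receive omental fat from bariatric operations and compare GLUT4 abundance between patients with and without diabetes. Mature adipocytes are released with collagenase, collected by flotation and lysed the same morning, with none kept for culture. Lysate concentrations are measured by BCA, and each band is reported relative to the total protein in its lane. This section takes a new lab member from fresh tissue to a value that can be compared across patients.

1. **Make the digestion buffer without bovine serum albumin (BSA).** Use 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin at pH 7.4, plus 0.05% collagenase I. This omission matters most, because albumin can persist through three extra washes. Fat cells hold little protein, so the residue inflates total protein and depresses normalized GLUT4. It can also produce a false band at 60–65 kDa, near GLUT4 at 54 kDa.
2. **Shake minced tissue in this buffer at 37°C for 45–60 minutes.** Pass it through 250 µm nylon to remove undigested pieces.
3. **Wash the floating layer three times.** Use DPBS with 5 mM glucose and 50 µg/mL gentamicin, which dilutes the enzyme without adding protein.
4. **Mix two volumes of cells with one of 1% SDS containing protease inhibitors.** Spin at 14,000 × g for 10 minutes. Take only the aqueous phase, since lipid disturbs the assay.
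5. **Load about 10 µg by BCA.** Image total protein immediately after transfer, before blocking adds more.
6. **Confirm proportionality from 2.5 to 20 µg.** Calculate (lane signal ÷ summed signal) ÷ (lane load ÷ summed load), which should be near 1. Replicates cannot establish this, because saturated signals also agree.
7. **Process one biopsy with and without BSA when starting out.** Evidence that yield holds up is limited. Compare recovery, look for a heavy band near 60 kDa and probe for BSA. Distrust any target band that follows albumin.
8. **If BSA is unavoidable, wash thoroughly and use a validated cellular reference.** Actin has the best support, although that support is slight, and it will not eliminate false bands. Whether prolonged washing clears albumin is untested. Validate albumin-free isolation separately before using it for culture or functional assays.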